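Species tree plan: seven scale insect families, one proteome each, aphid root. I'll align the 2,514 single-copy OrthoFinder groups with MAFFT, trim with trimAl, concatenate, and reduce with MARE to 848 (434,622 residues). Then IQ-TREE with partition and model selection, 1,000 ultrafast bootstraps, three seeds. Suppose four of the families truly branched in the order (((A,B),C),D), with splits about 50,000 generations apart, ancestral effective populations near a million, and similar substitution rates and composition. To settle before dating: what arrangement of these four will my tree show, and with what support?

Let's convert the gaps to coalescent units: 50,000 generations divided by twice a million gives 0.025. Lineages almost never coalesce between splits, so they sort nearly randomly in the common ancestor. In that limit, each balanced gene tree has probability 1/9 and each ladder 1/18. Our short branches barely shift this, so ((A,B),(C,D)) is commoner than the true history.

What does IQ-TREE respond to? It fits one tree to pooled site patterns. Incomplete lineage sorting supplies nearly as many changes uniting C with D as uniting A, B and C. Likelihood can more easily explain the latter as convergence between D and the distant aphid, favouring the balanced tree. Even with simultaneous splits, we could get a resolved answer. Similar rates, partitioning and extra seeds don't fix this.

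Would the bootstrap warn us? Not reliably, because it resamples 434,622 sites as independent when they share 848 gene histories, although noise at this depth could lower support.

We should expect the wrong arrangement, ((A,B),(C,D)), quite possibly with support of 95 to 100. Before dating, we should run ASTRAL on all 2,514 gene trees and test for a polytomy. Quartet frequencies will be roughly 35%, 32.5% and 32.5% at best, so the order may remain unresolved.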